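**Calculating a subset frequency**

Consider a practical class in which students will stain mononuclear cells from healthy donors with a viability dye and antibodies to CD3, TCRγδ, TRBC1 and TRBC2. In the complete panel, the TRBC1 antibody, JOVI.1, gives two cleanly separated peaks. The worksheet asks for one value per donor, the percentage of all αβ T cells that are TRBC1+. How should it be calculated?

Ordinary gating is sufficient. Trouble arises when counting TRBC2+ cells or normalizing to single positives, because indirect SAM.2 staining scores fewer cells than JX1.1. Results differ between laboratories, so such work needs a dual stain checked on healthy donors. Patient samples also call for both stains.

Here the donors are healthy, TRBC1 resolves cleanly, and anti-TRBC2 sensitivity affects neither numerator nor denominator. Gate live, single CD3+TCRγδ− cells, place the boundary between the JOVI.1 peaks, and report 100 × TRBC1+ events ÷ all gated events.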